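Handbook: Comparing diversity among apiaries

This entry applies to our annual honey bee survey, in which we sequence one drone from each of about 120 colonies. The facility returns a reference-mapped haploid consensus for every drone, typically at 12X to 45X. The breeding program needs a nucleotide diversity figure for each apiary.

1. Chart each drone's distance from the reference against depth, because low depth hides differences.
2. Accept drones beyond the depth where distance levels off, since they are least biased.
3. Do not require calls in most drones. Variable positions drop out first, so the chart can flatten merely because the surviving sequence is reference-like.
4. Average pairwise differences per jointly called base within apiaries, so one drone's gap costs only its own pairs.
5. Compare rejected drones only with depth-matched drones from one well-sampled apiary, so both sides carry similar bias.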